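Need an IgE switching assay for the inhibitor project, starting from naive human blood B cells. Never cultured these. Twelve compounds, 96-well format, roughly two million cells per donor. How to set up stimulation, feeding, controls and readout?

Isolate naive cells by negative selection and seed 20,000 per round-bottom well in 200 µL IMDM with 10% FBS, multimeric CD40L (100 ng/mL), IL-4 (50 ng/mL) and IL-21 (20 ng/mL). Add compounds an hour before stimulation. Replace half the medium on days 4 and 7, including stimuli and compounds, and fill edge wells with PBS.

Three doses in duplicate take 72 wells across two plates, leaving cells for vehicle (0.1% DMSO throughout), no IL-4 and 1 µM tofacitinib controls.

Around day 11, measure IgE and IgG by ELISA and count live cells, because blocking division also reduces switching. Confirm hits by intracellular IgE staining, acid-washing first to remove CD23-bound IgE.

Donors vary widely, so pilot three without compounds. If IgE is weak, titrate IL-21 or try plentiful feeders expressing low CD40L. On feeders, IL-4 can reduce survival, especially with high CD40L, so give it only at seeding and titrate from 0.1 ng/mL, checking IgE and live counts.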